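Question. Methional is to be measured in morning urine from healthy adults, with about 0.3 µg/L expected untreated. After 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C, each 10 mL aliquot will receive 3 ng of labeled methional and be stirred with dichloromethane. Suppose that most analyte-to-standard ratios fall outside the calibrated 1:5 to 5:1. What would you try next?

Model answer. The standard is sized for the sample as it stands before a treatment, but is used afterwards. That assumes that nothing else in the sample can become the analyte, which is hard to know in a biological fluid, however unreactive the analyte looks.

Here methional offers no obvious conjugation site, yet the treatment raises it about elevenfold, for unknown reasons. The aliquots are therefore probably underspiked. Diluting the extracts would leave their ratios unchanged.

The spike must follow the observed increase, whatever the functional groups suggest. I would hydrolyse new aliquots and add 0.3 ng/mL × 10 mL × 11, or 33 ng, after incubation. Because that factor rests on limited evidence and people differ, I would try several individual urines first and adjust toward 1:1 before rerunning the rest.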